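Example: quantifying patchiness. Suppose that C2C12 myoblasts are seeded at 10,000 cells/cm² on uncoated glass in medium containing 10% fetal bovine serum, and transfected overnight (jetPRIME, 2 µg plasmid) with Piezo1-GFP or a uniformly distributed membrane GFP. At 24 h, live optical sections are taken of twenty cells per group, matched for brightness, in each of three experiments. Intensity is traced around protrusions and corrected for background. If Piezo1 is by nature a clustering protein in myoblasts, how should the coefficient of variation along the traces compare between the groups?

Let's start with what we are measuring, the standard deviation along a trace divided by its mean. A uniform membrane label gives a fairly flat line, while the same fluorescence gathered into clusters gives peaks and troughs.

Could folds and photon noise hide that difference? Both roughen the traces, but we have them in both groups, and matching brightness keeps the noise comparable. Independent contributions add roughly in quadrature, so an illustrative baseline of 0.2 and a clustering contribution of 0.4 would give about 0.45. The baseline would have to dwarf the clustering to conceal it, which is unlikely with reasonably bright cells.

We might also wonder whether overexpression crowds the clusters into a continuous rim or adds signal from internal membranes. To erase the contrast, clusters would need to be packed evenly below our resolution of roughly 250 nm. That could happen in the brightest cells, but is unlikely across the sample, and tracing protrusion edges in optical sections avoids most internal signal.

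So we expect a higher coefficient of variation for Piezo1-GFP, with distinct peaks along its traces, and a lower but nonzero value for membrane GFP. The difference measures resolvable patchiness, without telling us how many channels each patch holds.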